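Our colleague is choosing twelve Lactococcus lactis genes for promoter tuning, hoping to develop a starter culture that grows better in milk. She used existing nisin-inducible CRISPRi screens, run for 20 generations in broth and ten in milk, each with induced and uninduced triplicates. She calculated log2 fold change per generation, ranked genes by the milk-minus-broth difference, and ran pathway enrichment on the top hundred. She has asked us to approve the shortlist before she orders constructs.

Hold the order until the ranking has been checked. It assumes that twice the generations produce twice the log2 fold change. If escapers or a count floor hold a guide at, say, −5 in both media, it scores −0.5 in milk and −0.25 in broth. Genes needed everywhere could then top the list, and enrichment would present them as milk-specific pathways. Agreement among triplicates is no reassurance, because they share the distortion.

Draw a smoothed plot of broth against milk fold changes for all guides. If it is straight with a slope of two, her scaling stands. If not, the shortlist should come from departures from that curve.

To get those, return to the reads and convert them to counts per million. Remove thinly covered guides and define b as each guide's average in that medium's uninduced cultures. Translate each induced value x into doublings with n = m + log2((x + 0.5)/b), using the medium's generation number for m. The decisive move is to normalize milk and broth together: pass one guide-by-sample matrix of all induced doublings to limma's normalizeBetweenArrays(N, method="cyclicloess"). Turn the resulting n* into b × 2^(n* − m), match each sample's original depth, and round. Keep the raw uninduced counts.

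Plot again before fitting ~ condition * exposure in DeSeq2. A slope near one means the overall scale difference is already gone, so exposure should simply mark induction. A slope of two calls for centered, scaled generations of induction, with uninduced samples set to zero beforehand. Test interactions at adjusted P below 0.05 against a threshold such as lfcThreshold=1, whose units depend on that choice.

Repeat the enrichment once estimates sit around zero throughout the depletion range and ribosomal hits are rare. Set aside guides at the floor in both media.

Support for this adjustment is thin, and it would also flatten a true global difference between milk and broth. Because its scores are relative, she should measure growth of the chosen knockdowns separately before buying constructs. Any repeat screen should use matched generations.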